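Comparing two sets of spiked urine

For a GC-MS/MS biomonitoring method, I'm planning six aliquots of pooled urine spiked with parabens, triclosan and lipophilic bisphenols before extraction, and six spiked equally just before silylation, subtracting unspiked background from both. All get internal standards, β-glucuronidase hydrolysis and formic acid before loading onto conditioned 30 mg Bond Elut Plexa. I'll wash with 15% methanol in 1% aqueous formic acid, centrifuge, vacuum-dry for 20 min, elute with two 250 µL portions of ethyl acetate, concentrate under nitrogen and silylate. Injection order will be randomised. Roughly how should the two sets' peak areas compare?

The detail that stands out is the small elution volume, since triclosan and the lipophilic bisphenols bind strongly to a polymeric sorbent, and anything left behind would lower only the set spiked before extraction. What matters, though, is the volume relative to the bed. A 30 mg bed holds very roughly 60–100 µL of liquid, so 500 µL is about five to eight bed volumes, and ethyl acetate is a strong eluent for these neutral phenols. For much to remain, the solvent would have to be kept out of the pores by residual water, which your centrifugation and 20 minutes of vacuum drying remove. Two 250 µL portions should be enough.

The earlier steps also favour good recovery. Formic acid keeps the phenols uncharged during loading, and 15% methanol is too weak to wash off much, even of methylparaben. Both sets contain the same urine extract during silylation and injection, so derivatisation yield and matrix effects should largely cancel.

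The background-subtracted peak areas should therefore be similar, with the set spiked before extraction slightly lower through ordinary handling losses. As a rough estimate, expect 80–100% of the areas in the set spiked just before silylation, including for the most lipophilic compounds. Dividing the first set's mean area by the second's gives the extraction recovery for each analyte.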